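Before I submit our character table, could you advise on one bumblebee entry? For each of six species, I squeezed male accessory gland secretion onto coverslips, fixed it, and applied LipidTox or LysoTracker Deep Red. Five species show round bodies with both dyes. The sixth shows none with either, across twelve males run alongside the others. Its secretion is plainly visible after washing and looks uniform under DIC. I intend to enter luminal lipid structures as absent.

The secretion was already out of the gland when you applied the dyes, and that makes your negative interpretable. Dark samples are doubtful when an intact gland has been bathed in stain, because the surrounding epithelium may admit dye in some species and block it in others. Such a result stays unknown until the contents are exposed. On your coverslips, no epithelium stood in the way.

Enter the sixth species as absent, as you intended. You can see that its sample survived washing, two chemically different dyes found no bodies, and DIC shows nothing resembling those of the other bees. The five positives also demonstrate that squeezing and fixation leave such bodies recognizable. No extra dissections are needed.

For the submission, show matched fluorescence and DIC panels of this species beside a positive one, and give the number of males. Say in the methods that you stained extruded material. Define the character state as having no detectable neutral lipid structures, which leaves room for polar lipids or lipid too finely dispersed to resolve.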